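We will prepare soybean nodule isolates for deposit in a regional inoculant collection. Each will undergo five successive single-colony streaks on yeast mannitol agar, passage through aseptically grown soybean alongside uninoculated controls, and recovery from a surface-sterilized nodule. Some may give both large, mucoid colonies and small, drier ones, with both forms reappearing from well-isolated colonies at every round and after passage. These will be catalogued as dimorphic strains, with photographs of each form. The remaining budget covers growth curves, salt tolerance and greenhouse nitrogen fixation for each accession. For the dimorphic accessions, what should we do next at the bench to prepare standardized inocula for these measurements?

Five rounds of streaking and a plant passage would normally be taken as proof of purity, making two recurring colony forms a property of one strain. That is possible, since bradyrhizobia can show true colony dimorphism. The next step would then be to grow broth cultures and adjust them to equal viable counts.

For the cultures to be mixed instead, two organisms would have to travel together through every step. There is a plausible way for that to happen. Rhizobia make abundant polysaccharide on mannitol, and cells trapped in it are not reliably separated by a loop, so an isolated colony can arise from a mixed clump at each round. Soybean passage does not settle the matter, because one nodule can hold two rhizobial strains or a nonnodulating companion, both protected from surface sterilization. Clean uninoculated controls make contamination from the growth system unlikely, but say nothing about passengers in the inoculum.

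Both accounts therefore predict the observations, and nothing in the plan tests identity. Persistent failure of either form to breed true makes a mixture a serious possibility, though not a certainty. Its proportions could shift with growth and salt, so the growth curve might describe one organism and the fixation result another.

The next bench step should be to vortex washed cells in buffer with a little Tween, check microscopically that they are single, and dilution plate them, incubating long enough for slow growers. Then compare several colonies of each form by a strain-level fingerprint such as BOX-PCR, since 16S can miss closely related strains. If the forms differ, accession them separately and retain those that nodulate. If they match and still produce both forms, the dimorphic label is reasonable, and inocula can be grown from one frozen stock and standardized by viable count.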